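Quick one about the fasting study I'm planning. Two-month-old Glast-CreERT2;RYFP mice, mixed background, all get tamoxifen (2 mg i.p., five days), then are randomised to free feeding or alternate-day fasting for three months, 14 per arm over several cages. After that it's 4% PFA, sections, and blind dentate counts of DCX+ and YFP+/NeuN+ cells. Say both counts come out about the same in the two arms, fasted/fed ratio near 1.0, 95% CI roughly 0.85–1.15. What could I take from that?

I'll start with what these counts rely on. Glast-driven labelling needs radial stem cells that express the driver and pass YFP to their progeny, while DCX needs to mark immature neurons and survive fixation. Young adult mouse dentate fixed in PFA is just the material these methods suit. Three months also gives labelled progeny time to become NeuN-positive, so I have one measure of accumulated surviving neurons and another of neurogenesis over the last few weeks.

Could tamoxifen hide an increase? It can plausibly disturb progenitors around the time of dosing, but both arms get the same five-day course before randomisation, and a shared proportional effect drops out of the ratio. To conceal, say, a 30% gain, it would have to block most of the response to fasting for months. The drug clears over days to a couple of weeks, and the final DCX-positive cells are born long afterwards and counted regardless of recombination. Their agreement with the YFP count makes masking unlikely.

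I also wonder about the mixed background, since strains differ in baseline neurogenesis. With randomisation, that mainly adds scatter, which is already reflected in the confidence interval. Hiding a large benefit would require some genotypes to respond strongly in the opposite direction, and I see no reason to assume that. Background limits how far I would generalise, but the comparison in these mice holds.

I would take this as an informative null result: three months of alternate-day fasting produced no substantial change in immature neuron numbers or in net neuron addition from the labelled lineage. The interval argues against increases or decreases much beyond 15%, while leaving smaller effects possible. I would report the ratios and intervals as evidence that this regimen does not appreciably boost dentate neurogenesis in young adult mice of this background.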